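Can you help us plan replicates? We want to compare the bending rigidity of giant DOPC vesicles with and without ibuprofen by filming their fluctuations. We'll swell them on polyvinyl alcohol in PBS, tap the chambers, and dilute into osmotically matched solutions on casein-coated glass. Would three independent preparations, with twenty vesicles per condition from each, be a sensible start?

Osmotic differences in tension are what most people would query, but your solutions are matched.

Your numbers do take for granted that the harvest provides independent, separate units. Wherever units grow jammed together on a surface, knocking them off can preserve those contacts, and repeating the preparation repeats the problem.

PBS puts you in that position. Although DOPC taps off as single spheres in low salt, physiological salt produces crowded, attached hemispheres that tap off as dense clusters. How salt does this is still conjecture. Touching vesicles constrain one another's motion, so including them could make the membranes seem stiffer, while excluding them could leave you well short of twenty.

Change the harvest before fixing the numbers. Deposit little lipid, beginning with 5 µl of 1 mg/ml over a 22 mm circle, and swell in 1 ml. Release the vesicles by gently pipetting 200 µl up and down just above the film, avoiding both tapping and sonication, and transfer with a cut tip. There is no established yield, so count the isolated, defect-free vesicles from one chamber, and grow enough chambers in each preparation to supply forty.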